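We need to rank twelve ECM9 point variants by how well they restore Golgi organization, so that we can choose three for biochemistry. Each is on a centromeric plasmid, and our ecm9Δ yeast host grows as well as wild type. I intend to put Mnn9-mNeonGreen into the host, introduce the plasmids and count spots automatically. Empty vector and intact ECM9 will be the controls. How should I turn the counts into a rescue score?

Change the reporter before building the panel, because every score depends on it. Mnn9 is reduced in the Golgi of ecm9Δ cells, so your ranking could reflect enzyme retention even if cisterna number never changes. The tagged host may also be unobtainable despite normal growth, and a rare survivor could carry a suppressor into all twelve comparisons. Anp1 has the same drawbacks.

Use Yol107w-3×EGFP, which this deletion tolerates. Tag host and wild type side by side, with SEC7 tagging as a transformation control. Support for Yol107w is limited to one background and does not establish cis specificity, so check its overlap with Anp1 in wild type. Compare it with Sec7 in both strains, and measure total and punctate fluorescence to make sure that dimness is not driving the counts.

Then calculate rescue = (variant − empty vector) / (intact ECM9 − empty vector), using mean puncta per cell from independent cultures. Intact ECM9 should restore the wild-type value. If the two controls differ by no more than replicate variation, counts cannot rank your variants, and you need another readout.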